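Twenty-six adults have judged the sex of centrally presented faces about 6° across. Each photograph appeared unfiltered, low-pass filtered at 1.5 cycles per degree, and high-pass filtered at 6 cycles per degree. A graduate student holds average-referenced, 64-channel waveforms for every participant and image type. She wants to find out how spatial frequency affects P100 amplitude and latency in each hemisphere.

An electrode records the sum of overlapping responses. Around 100 ms, we can sketch its voltage as V(t) = P(t) − N(t), where P is the positive response and N is the magnitude of an early occipital negativity evoked by fine detail. Wherever N exceeds P, the voltage is negative. This is the likely reason that small, central high-pass faces can produce a trough at Oz, O1 and O2 while the other faces produce a peak.

Averaging those electrodes with lateral ones then cancels signal in the high-pass condition alone, which should inflate amplitude differences and distort timing. Removing Oz leaves two affected sites. Averaging across conditions can conceal all this, because two positive waves outweigh one negative wave. The procedure follows from these facts.

1. Plan on PO7 and PO8 for every image type, since they lie farther from the negativity.
2. Plot each condition's grand average at Oz, O1, O2, PO7 and PO8, and map the scalp around 100 ms. Retain only sites with a positive-going peak in all three, judging shape and ignoring effect size. Findings vary among labs, so these plots decide whether the reversal applies here.
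3. Choose a common window with a margin around every peak, starting from 60 to 140 ms and extending later as needed. The sum fixes no order, and labs differ on whether the high-pass peak leads or lags and whether it is smaller or larger.
4. In each participant's condition average, take the amplitude and latency of the highest local maximum at each electrode. A simple maximum could be just an endpoint.
5. Verify that picks precede the N170, the trough at P7 and P8 between 130 and 200 ms. Flag absent peaks and examine their polarity. If picks crowd an edge, widen the window and remeasure everything.
6. Analyze both measures with spatial frequency and hemisphere as within-participant factors.

Because N may persist laterally, an earlier peak in V does not establish faster processing.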